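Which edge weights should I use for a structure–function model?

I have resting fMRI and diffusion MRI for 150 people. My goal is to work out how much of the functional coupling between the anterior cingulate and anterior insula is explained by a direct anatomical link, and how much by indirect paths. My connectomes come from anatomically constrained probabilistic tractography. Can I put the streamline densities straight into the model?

Inspect that particular edge first. Its fibers travel sideways through the cingulum, forceps minor and anterior thalamic radiation, whose strong anterior–posterior orientations steer streamlines away. It can disappear in well over half of subjects, and your model would then wrongly credit indirect paths.

If few streamlines cross laterally and turn back through the extreme capsule, and the intervening orientations mostly run front to back, reweight before rebuilding the connectomes:

1. Mask the deep frontal white matter crossing, around the level of the cingulate sulcus's anterior tip. Leave out poorly aligned voxels.
2. Align subjects' voxels and orientations, and sample a few hundred matching directions.
3. Calculate each voxel and direction's standard deviation across subjects.
4. In native space, replace each masked amplitude F with **F / SD**, which promotes small but dependable orientations.
5. Refit spherical harmonics if you use MRtrix, and track with your previous parameters.

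Recovered routes should resemble macaque tracer anatomy, with increases mostly in the insula and ventrolateral prefrontal cortex. Support is limited and doesn't extend to multi-tissue deconvolution, so fit and report your model both ways.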